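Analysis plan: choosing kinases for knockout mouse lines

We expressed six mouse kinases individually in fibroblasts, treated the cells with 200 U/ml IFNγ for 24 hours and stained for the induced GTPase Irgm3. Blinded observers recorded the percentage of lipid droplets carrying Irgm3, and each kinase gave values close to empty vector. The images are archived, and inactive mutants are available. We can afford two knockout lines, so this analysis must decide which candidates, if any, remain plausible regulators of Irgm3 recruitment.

The usual approach would eliminate kinases that leave the positive percentage unchanged, but this could discard real regulators. Strong induction may supply more target than a kinase can handle, and a droplet that loses most of its coat still counts as positive. Selection will therefore wait for intensity measurements near the induction threshold.

We will first treat control cells with 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml IFNγ for 24 hours. Each kinase, its inactive mutant and empty vector will then be compared at doses where loading is still rising, including the lowest reliable one, and at 200 U/ml. Irgm3 expression must be similar between constructs.

We will outline 20–40 droplets per condition per experiment using a lipid dye and measure background-subtracted Irgm3 intensity at fixed, unsaturated exposure. Reduction will be 1 − (mean active intensity / mean control intensity), with confidence intervals across experiments.

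Candidates advance if they show an activity-dependent reduction, and are eliminated only if negative throughout the responsive range. Evidence for masking comes from a different compartment and is limited, so our own curve will set the doses.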